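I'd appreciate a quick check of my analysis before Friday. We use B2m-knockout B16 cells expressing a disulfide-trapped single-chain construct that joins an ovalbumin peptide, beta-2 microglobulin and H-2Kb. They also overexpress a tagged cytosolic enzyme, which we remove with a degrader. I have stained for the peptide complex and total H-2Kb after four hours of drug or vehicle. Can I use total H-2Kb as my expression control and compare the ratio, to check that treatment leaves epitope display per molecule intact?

Yes, that ratio suits your question. It becomes misleading when degrading an abundant antigen supplies peptides to class I molecules that were waiting for them. The presenting allotype's total can then rise as part of the response, and dividing by it understates induction.

Your surface H-2Kb arrives with its peptide already tethered and trapped, and the endogenous heavy chains lack the beta-2 microglobulin they need. Peptides released from the enzyme therefore won't bring extra H-2Kb to the surface.

1. Gate on live single cells, keeping instrument settings constant.
2. Stain separate aliquots with the two antibodies so that they cannot compete.
3. Subtract the fluorescence of identically stained knockout cells lacking the construct from each signal.
4. Divide complex by total for each replicate, and compare drug with vehicle.
5. Confirm enzyme loss, and show the totals alongside the ratios.

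A steady ratio means display per molecule is preserved. If both signals move together, look at construct expression, trafficking or cell health.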